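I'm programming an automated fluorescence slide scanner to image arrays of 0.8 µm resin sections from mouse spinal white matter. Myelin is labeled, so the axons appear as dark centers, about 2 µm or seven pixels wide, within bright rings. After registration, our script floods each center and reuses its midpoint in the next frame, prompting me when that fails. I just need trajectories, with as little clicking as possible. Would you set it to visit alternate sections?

Have the scanner visit every section. Fluorescence leaves your script with the same difficulty it would have in brightfield, since a few pixels of drift put the midpoint on the ring. Across a doubled gap, misses should more than double, so half the frames would mean more clicking, perhaps by a third. Estimating drift from fiber tilt leaves out wiggles and registration error. The size of the effect is uncertain for your scanner, so scan one short ribbon completely, run identical axons with and without alternate frames, and compare the summed prompts.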